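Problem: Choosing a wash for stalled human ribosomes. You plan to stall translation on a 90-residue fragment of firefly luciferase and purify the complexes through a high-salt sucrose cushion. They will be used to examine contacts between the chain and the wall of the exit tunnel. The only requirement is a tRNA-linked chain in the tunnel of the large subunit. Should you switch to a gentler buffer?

High-salt preparations of these complexes lose most of their 40S and retain some Hsp70, which crosslinks to ribosomal protein eL24 with no detectable links to luciferase. This causes trouble when co-purifying chaperone is taken as evidence of binding to the chain, a claim that calls for comparison with identically washed chain-free 60S. Your experiment makes no such claim. It needs only peptidyl-tRNA in the large subunit, and the washed particles keep about one tRNA-linked chain per 60S. Use the standard high-salt cushion and proceed to the tunnel contacts.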